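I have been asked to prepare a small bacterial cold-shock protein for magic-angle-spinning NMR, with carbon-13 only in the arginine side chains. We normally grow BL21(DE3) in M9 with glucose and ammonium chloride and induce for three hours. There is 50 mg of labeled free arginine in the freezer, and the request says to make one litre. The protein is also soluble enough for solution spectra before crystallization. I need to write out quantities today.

My budget for new cells plus product gives about 40 mg/L, but that assumes feedback inhibition stops the cells making their own arginine. Even with glucose and ammonium present, such budgets fall short. Incorporation is sigmoidal, staying low up to about 40 mg/L and exceeding 85% at 80–120 mg/L. Packing a rotor changes none of this, and weakly labeled protein would waste its limited space.

So I will shrink the culture to 500 mL and use 100 mg/L. The arginine goes in at OD600 0.6, I induce 30 minutes later, and I harvest after three hours at 37 °C.

Results are mixed between labs, so I should check before crystallizing. I will record solution 1H–13C HSQC spectra of my sample and a concentrated unlabeled reference. The labeled fraction is roughly 0.011 × R/s, averaged over arginines, where R is the labeled-to-reference Cδ–Hδ height ratio and s is the mean of that ratio for methyl peaks.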